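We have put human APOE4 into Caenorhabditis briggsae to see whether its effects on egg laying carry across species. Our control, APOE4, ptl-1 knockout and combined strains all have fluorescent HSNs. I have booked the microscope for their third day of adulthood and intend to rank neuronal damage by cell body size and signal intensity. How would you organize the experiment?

Make proximal axon shape your candidate readout, because in C. elegans the knockout alone changes soma appearance without increasing internal hatching. Sterilize with FUdR from mid-to-late L4, learn normal routes from controls, and calculate the fraction with extra bends, atypical diagonals or hooks. Image L4 and day 1 animals too, since apparent guidance errors may arise later. Tally beading, blebbing and loss separately, confirming absent somas by DIC. Neither score can be assumed to transfer between species, so trust each only if it orders your strains as egg-laying failure does in unsterilized siblings.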